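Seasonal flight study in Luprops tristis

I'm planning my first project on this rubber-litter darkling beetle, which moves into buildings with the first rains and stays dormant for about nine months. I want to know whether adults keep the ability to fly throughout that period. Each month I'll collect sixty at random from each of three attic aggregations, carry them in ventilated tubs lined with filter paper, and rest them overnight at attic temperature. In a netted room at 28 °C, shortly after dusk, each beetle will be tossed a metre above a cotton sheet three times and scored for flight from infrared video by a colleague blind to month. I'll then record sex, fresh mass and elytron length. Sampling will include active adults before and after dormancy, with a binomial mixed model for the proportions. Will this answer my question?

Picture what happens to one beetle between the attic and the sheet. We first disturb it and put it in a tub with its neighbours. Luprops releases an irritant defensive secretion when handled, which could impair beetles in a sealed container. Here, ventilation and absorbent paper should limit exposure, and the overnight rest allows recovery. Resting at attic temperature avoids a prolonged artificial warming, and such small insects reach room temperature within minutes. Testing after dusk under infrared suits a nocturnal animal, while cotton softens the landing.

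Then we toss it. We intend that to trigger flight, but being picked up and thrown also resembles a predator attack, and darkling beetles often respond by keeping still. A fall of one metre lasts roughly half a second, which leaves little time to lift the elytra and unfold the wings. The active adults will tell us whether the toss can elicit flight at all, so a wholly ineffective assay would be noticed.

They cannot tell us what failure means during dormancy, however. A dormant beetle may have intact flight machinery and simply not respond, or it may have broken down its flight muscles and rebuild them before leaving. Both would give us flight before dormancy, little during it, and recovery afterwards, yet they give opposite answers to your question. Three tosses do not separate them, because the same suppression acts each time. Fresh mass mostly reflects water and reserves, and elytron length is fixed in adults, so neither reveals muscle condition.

Blind scoring and a mixed model would only record that same silence accurately, and successful active controls would make it more convincing. We need a stimulus that still matters to a dormant beetle. Reasoning does not identify one, but a small amount of experimental evidence from this species points to one: dormant adults that stay unresponsive when thrown will take off to escape wetness if they cannot walk away. Tossing is therefore likely to underestimate their ability severely.

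Replace it with an earthen tile standing half covered in a tray of water, leaving a wet surface clear of the walls. Each month, test each attic's sixty beetles in three groups of twenty, scoring takeoffs by group and noting water entries separately. Pilot this beside tossing on separate dormant beetles to confirm the response and set a fixed observation time. Takeoff demonstrates ability, while staying put should be recorded only as no flight.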